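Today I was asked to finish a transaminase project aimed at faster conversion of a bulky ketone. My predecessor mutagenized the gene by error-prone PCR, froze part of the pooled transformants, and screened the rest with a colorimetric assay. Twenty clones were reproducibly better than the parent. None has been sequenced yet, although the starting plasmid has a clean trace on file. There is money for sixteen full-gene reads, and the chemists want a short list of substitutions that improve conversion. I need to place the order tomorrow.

The decision that matters most is how I divide the order. I will send twelve winners and four clones that never went through the assay, picked at random after plating the frozen pool with only the plasmid's antibiotic.

Giving up four winners hurts, but otherwise I could not tell what the screen favored from what it was fed. The trace on file could conceal a variant making up a tenth of the plasmid, and that variant could have become the majority during PCR or cloning. It would then turn up in winner after winner, with different companions each time. Reading the bulk plasmid again would tell me nothing about that takeover. Whether such takeovers are common is unclear, but my four clones should expose one here.

When the reads arrive, I will collapse identical winners and tabulate all differences from the parent. Silent ones stay in, because one that always accompanies a shared substitution hints at a single lineage.

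I will mark changes seen in both groups as likely background and estimate each starting frequency, f, from the unassayed clones. The chance that k winners all inherit a neutral change is f^k. Even twelve out of twelve has a probability of about 28% if f is 0.9.

Then I must decide whether four controls were enough. Detection in n clones has probability 1 − (1 − f)^n, which gives me 94% for a variant in half the library and 59% for one in a fifth. Any statement about enrichment will have to wait for more reads.

My short list will come from the remaining substitutions, particularly neighbors and chemically similar replacements. Before the chemists get it, I will make each one, and any shared substitution, separately in a clonally purified, sequence-confirmed parent. I will measure conversion beside that parent using fresh transformants, then pair any disappointing candidate with the shared change.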